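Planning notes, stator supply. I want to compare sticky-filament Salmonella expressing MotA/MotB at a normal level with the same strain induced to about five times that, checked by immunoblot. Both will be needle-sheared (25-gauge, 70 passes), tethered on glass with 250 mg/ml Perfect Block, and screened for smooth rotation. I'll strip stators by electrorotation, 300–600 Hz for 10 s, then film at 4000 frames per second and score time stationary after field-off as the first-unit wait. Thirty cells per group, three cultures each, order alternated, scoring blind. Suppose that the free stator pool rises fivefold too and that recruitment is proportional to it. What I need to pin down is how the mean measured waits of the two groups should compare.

Your stationary time is the wait for a stator to engage plus the time needed to recognise rotation. With recruitment proportional to the pool, the first part falls fivefold, so the question is whether the measurement distorts that.

A detection floor would compress the ratio if it approached the induced wait. One unit turns a tethered cell at roughly 1 Hz, which should be distinguishable from Brownian wandering within a few tenths of a second. Against normal waits of probably seconds to tens of seconds, that is modest: as an illustration, adding 0.2 s to 20 s and 4 s gives a ratio of 4.8. Sticking could also add stationary time, but blocking and screening should make it uncommon, and stuck cells lose their Brownian wobble.

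Induced motors might more often retain a stator at field-off. Those cells rotate immediately and have no first-unit wait, so count them separately instead of entering zeros. For motors that are empty, a constant binding rate makes the remaining wait independent of when they emptied.

Expect the induced group's mean wait to be about one-fifth of the normal group's. Film long enough to capture the normal group's long waits. With thirty roughly exponential waits per group, a measured ratio between about three and eight would be consistent with fivefold.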